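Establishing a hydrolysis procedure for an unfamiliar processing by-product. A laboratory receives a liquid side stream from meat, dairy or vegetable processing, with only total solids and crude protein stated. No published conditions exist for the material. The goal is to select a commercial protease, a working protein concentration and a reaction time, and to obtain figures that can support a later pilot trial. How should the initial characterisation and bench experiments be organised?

Characterise the stream, screen enzymes, then optimise concentration and time, having first agreed a target such as soluble yield or peptide size.

- Collect three production lots, chill promptly and freeze aliquots. Measure pH, conductivity, fat, ash, total nitrogen, TCA-soluble nitrogen and free amino groups, because crude protein may include much that is not protein. Skim off excess fat.
- Screen Alcalase (pH 8, 55 °C), Neutrase, Protamex and Flavourzyme (pH 7, 50 °C) at 1% enzyme product on protein, recording activity and lot. Include no-enzyme controls and material preheated at 85 °C for 10 minutes.
- Hold the pH and sample at 0, 15, 30, 60, 120 and 240 minutes. Inactivate at 90 to 95 °C for 15 minutes, then measure degree of hydrolysis by OPA and soluble nitrogen recovery.
- Check whether small solutes suppress hydrolysis, which dilution alone may not reveal. Dialyse a portion cold against water until conductivity stays low, remeasure protein, and digest beside untreated material at low and high protein concentrations. Base pilot figures on untreated material unless the gain justifies desalting.
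- Test the best enzyme at 0.5, 1 and 2%, using the stream as received and at about 5 and 8% protein. Ultrafilter dilute streams if the cost is justified.

Choose the highest concentration that mixes well without losing yield, and the shortest time that meets the target. Favour Flavourzyme blends if bitterness matters, or an acid protease if neutralising would add too much salt.

Confirm at 1 to 2 litres on all three lots, recording nitrogen balance, base consumption, viscosity, separation behaviour and microbial counts. Mimic pilot heating times, since hydrolysis continues during slow inactivation.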